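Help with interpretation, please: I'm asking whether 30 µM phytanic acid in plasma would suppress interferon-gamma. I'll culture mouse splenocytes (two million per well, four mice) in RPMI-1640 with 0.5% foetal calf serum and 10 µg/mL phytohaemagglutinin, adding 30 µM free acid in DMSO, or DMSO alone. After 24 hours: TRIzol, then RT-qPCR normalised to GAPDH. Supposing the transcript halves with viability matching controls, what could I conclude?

You could conclude that phytanic acid lowers interferon-gamma mRNA in stimulated mouse splenocytes in low-serum medium, without detectable loss of viability. You could not conclude that 30 µM in plasma would do so, because your cells will see a far higher unbound concentration.

Long-chain fatty acids bind tightly to albumin, and it is mainly the unbound fraction that drives uptake into cells. Plasma contains roughly 600 µM albumin, with several binding sites per molecule, so 30 µM phytanic acid would leave an unbound concentration in roughly the nanomolar range. Much of circulating phytanic acid is also esterified in lipoprotein lipids, reducing its immediate availability further.

Medium with 0.5% foetal calf serum contains only about 2 µM albumin. Adding 30 µM gives around 15 fatty acid molecules per albumin, exceeding its high-affinity capacity and leaving much of the dose free to partition into cells. The effective exposure could be a hundredfold or more above that in plasma. Matching viability argues against killing, and DMSO controls for solvent, but neither corrects this mismatch.

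To address plasma, repeat with phytanic acid pre-complexed to roughly 600 µM (4%) albumin, or equilibrated in a high proportion of serum, with matched vehicle controls. Run a dose range around 30 µM and measure secreted interferon-gamma too. Suppression that persists at 30 µM under those conditions would support your hypothesis.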